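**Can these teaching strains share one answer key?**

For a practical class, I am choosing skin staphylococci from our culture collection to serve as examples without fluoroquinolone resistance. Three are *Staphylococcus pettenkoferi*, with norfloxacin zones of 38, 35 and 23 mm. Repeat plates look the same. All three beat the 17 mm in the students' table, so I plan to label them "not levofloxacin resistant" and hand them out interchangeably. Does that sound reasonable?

Set the third strain aside until you have its levofloxacin minimum inhibitory concentration. The students' cutoff covers the whole genus, but this species ordinarily gives about 36 mm, leaving room for resistant strains to pass at 22–25 mm. Run broth microdilution or a gradient strip, and label the strain resistant if it exceeds 1 mg/L (EUCAST version 15). The evidence is limited, and 23 mm alone proves nothing, so test the other two alongside it for comparison. If you cannot test it, mark it "not determined" and leave it out.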